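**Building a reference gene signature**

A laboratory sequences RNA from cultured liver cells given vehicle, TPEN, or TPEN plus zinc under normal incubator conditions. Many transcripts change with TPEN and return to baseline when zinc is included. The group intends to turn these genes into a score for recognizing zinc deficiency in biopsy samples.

Such a score may partly report copper deficiency. In oxygen, TPEN can strip tightly bound Cu(I) by trapping it as Cu(II). Zinc blocks this capture too, so reversal cannot identify the metal. Before selecting genes, run vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I) together at tolerated doses. Set aside genes whose TPEN response is reproduced by PSP-2 but not by its loaded form. Provided PSP-2 measurably lowered copper, genes responding only to TPEN are zinc candidates, needing independent confirmation because manganese and iron can also fall.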